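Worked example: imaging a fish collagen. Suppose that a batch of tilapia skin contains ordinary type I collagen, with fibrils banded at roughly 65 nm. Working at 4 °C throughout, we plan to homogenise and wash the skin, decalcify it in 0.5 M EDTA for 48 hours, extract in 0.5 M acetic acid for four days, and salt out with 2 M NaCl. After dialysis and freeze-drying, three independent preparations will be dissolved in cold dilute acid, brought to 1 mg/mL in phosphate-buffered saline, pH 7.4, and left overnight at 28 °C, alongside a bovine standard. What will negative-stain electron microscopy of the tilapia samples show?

My first question is whether four days in acetic acid could leave collagen unable to assemble properly. To abolish banding, the treatment would have to unfold or cleave a large share of the molecules. Cold 0.5 M acetic acid mainly swells the tissue and breaks acid-labile cross-links, while peptide bond hydrolysis at 4 °C is very slow. There is no pepsin step either, so the telopeptides that help molecules align should largely survive. I would expect little damage.

Temperature deserves a thought too, since many fish collagens would melt at 28 °C. Tilapia, however, is a warm-water fish whose collagen denatures in roughly the low to mid thirties, and incorporation into fibrils stabilises it further. The margin is modest but sufficient. Meanwhile, 1 mg/mL in neutral phosphate-buffered saline overnight is well suited to native-type assembly.

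I therefore expect all three tilapia preparations to show long, cross-striated fibrils, with alternating dark gap and light overlap zones repeating at roughly 65 nm. Their widths may differ from those of the bovine standard, and some thin filaments may show indistinct bands, but the repeat should be essentially the same in both species.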